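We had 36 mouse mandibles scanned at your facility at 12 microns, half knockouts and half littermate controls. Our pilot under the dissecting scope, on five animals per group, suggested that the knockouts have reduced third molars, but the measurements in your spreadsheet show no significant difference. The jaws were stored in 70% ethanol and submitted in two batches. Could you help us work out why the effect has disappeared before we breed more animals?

The likeliest explanation is that the pilot overestimated the effect, which is easy with five animals per group, especially if scored knowing the genotype. However, a measurement or labelling problem could also hide a real difference, and you can check all of this without breeding more mice.

I'd work through these in order:

- Compare effect sizes. Plot every animal and calculate the difference with its 95% confidence interval. With 18 per group, you have about 80% power for a difference of one standard deviation. An interval covering both zero and the pilot estimate is inconclusive.
- Check that the same trait was measured. The scope shows crown outline, whereas CT values may be whole tooth volumes, including roots. Ask us for occlusal crown areas from consistently oriented scans, and compare M3/M1 to allow for overall size.
- Tabulate genotype against batch. If the groups were unevenly split, differences in age, scan settings or thresholds could mask the effect. Include batch, sex and litter in the analysis. If batch and genotype coincide, rescan a few from each together to test for a scanning offset.
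- Verify identities. Match spreadsheet rows to tubes and genotyping records, and regenotype doubtful animals. Check blank entries too, since absent or tiny M3s may have been omitted, removing your most affected mice.

Storage in 70% ethanol won't meaningfully change mineralised crowns, and 12 microns is adequate for a tooth roughly 50 to 60 voxels across. In very young mice, though, incompletely mineralised M3s are sensitive to threshold choice.

The most useful single test is to photograph all 36 jaws and the ten pilot specimens under your scope, coded and in random order, using the pilot method. If the 36 show a reduction there but not on CT, we should revisit the segmentation. If only the pilot animals show it, suspect chance or a difference in age or background. Breed more only if the interval still includes an effect you care about, and size the experiment for that effect.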